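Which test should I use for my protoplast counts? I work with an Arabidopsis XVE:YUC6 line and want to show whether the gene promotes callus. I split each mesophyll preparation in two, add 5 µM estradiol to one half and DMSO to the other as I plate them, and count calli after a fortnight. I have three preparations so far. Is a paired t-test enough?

**Best answer:** You need wild type first. XVE may leak enough YUC6 to promote callus in your DMSO half, while 5 µM may overshoot, so your test could miss a real benefit. Run both genotypes together, untreated and at 0, 0.1, 1 and 5 µM with equal DMSO. Test line against wild type in every condition, especially those without estradiol, blocking by preparation and correcting for multiple comparisons. Also try dosing just before your cells first divide, around day 4. That can beat dosing at plating, though evidence is limited, so run both.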